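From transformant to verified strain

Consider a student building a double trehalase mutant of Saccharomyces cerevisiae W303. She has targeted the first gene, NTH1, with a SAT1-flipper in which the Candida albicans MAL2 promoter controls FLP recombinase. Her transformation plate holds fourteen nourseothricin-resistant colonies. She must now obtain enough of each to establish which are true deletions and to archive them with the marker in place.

A quick screen in selective broth could lead her to reject correct clones as false positives. Yeast bearing this cassette multiplies poorly in liquid containing nourseothricin, although it grows on selective agar. Plain broth is an imperfect substitute, because glucose does not fully silence the promoter and cells lacking the marker may accumulate.

She should therefore keep the clones on solid medium. Each is streaked on YPD agar with 10 or 75 µg/mL nourseothricin, at a level that stops the parent while transformants grow well. After two to three days at 28–30 °C, one colony is spread into a 2 × 2 cm patch on the same medium. A day or two later, the patch supplies cells for DNA extraction and for storage in 15% glycerol at −80 °C. PCR across both junctions identifies correct integrations, while flanking primers reveal any shorter excision product.

The evidence for weak liquid growth is qualitative and comes from W303. Its severity can be checked by inoculating a verified clone into broth with and without drug.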